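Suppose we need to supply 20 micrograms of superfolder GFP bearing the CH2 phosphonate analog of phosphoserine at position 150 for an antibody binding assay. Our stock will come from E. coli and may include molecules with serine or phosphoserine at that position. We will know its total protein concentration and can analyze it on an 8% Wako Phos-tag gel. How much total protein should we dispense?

Let A be the amount of analog protein in a lane, and let B be all the remaining GFP. The fraction we need is f = A / (A + B). Nothing in that expression requires B to be split into its components.

Now consider how the molecules travel. Acidity alone would suggest that the analog lies between the serine and phosphoserine forms, demanding a long separation. For this protein on this gel, it actually moves far more slowly than both and resolves while they still co-migrate. A short run thus delivers exactly the two quantities required, with A in the upper band and B in the lower.

Run the stock beside standards of all three forms, starting at 25 mA for 100–120 minutes and stopping when the analog standard is well separated. Identify the upper band by that standard. With staining in the linear range, intensity is proportional to amount, so f = upper / (upper + lower).

The total mass needed is 20 / f micrograms. If f were 0.8, that would be 25 micrograms. Dispense the amount given by your measured f.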